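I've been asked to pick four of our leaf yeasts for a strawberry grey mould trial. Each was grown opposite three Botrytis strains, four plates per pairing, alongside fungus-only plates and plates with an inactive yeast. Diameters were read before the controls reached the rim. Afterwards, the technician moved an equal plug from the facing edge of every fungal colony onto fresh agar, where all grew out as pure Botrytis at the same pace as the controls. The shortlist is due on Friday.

Can I simply sort by colony size? That goes wrong when some candidates kill the fungus and others only hold it back. A colony can expand and then die, so a killer may look mediocre and get discarded. The way to tell is to see whether the remaining mycelium grows on fresh medium.

Here I already know that it does. Every plug from all three strains regrew at the control pace, with no yeast coming along. There is no difference in survival for the diameters to hide, so the ordinary ranking is the right one.

I'll calculate inhibition as 100 × (C − T)/C, with C the diameter of the fungus alone and T its diameter beside the yeast. I'll check that the four plates agree, average them for each strain, and favour yeasts that beat the inactive one against all three. The best four that pass identity and safety checks go forward. My note will describe them as reversible inhibitors, and the strawberries will show whether that gives useful protection.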